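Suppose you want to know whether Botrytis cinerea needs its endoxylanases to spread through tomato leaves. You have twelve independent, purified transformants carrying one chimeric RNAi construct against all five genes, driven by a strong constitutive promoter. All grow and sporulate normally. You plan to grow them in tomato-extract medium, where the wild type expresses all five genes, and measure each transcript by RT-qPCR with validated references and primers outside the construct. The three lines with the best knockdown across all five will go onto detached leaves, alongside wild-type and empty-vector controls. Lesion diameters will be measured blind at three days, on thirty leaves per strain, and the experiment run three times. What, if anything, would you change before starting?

Twelve purified, normally growing transformants give a reasonable pool to choose from, and the medium induces all five genes, so a low transcript level there will mean something. Primers outside the construct avoid counting the silencing RNA itself. On that basis, the natural response is to go ahead as written.

If this experiment were run well and still gave the wrong answer, where would the fault lie? An insertion that damaged a virulence gene could shrink lesions, but it is unlikely to recur in three independent lines. General sickness is unlikely given normal growth and sporulation, and the empty vector covers transformation and selection. Off-target silencing would be shared by all the lines, although it needs a substantial sequence match and is a smaller concern. Blind scoring of thirty leaves in three runs should cope with leaf variation.

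The more plausible failure is that the lesions look normal and I call the enzymes dispensable, when the fungus was still making them in the leaf. Knockdown is measured in one environment and the phenotype in another. Tomato extract lacks intact walls, active defences and the local starvation of an advancing hypha, so infection could induce some of these genes far more strongly. A constitutive promoter does not guarantee that silencing keeps pace, particularly with one construct divided among five targets. Because the enzymes overlap in function, one or two escaping could be enough.

That seems a realistic risk, and nothing in the present design would reveal it. All three lines could fail in the same way, so their agreement would offer false reassurance.

I would keep the culture screen and the infection design, and add one measurement: RT-qPCR of all five transcripts in lesion margins from the three lines and both controls, taken from parallel leaves at about two days. I would normalise to fungal reference genes confirmed to be stable during infection. Unchanged lesions would count against a requirement only if strong knockdown persists there. I cannot say that silencing will fail in leaves, but I am confident that a negative result would be uninterpretable without this check.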